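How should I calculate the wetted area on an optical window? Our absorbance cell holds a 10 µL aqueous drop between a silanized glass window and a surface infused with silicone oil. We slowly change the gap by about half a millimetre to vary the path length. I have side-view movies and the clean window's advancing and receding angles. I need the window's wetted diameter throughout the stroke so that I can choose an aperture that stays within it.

In such a bridge, the infused end does nearly all the sliding, while the solid end responds mainly by changing angle. Oil can travel over the drop and collect on the window as a pinning ridge. Expect roughly twice the clean angle range, without advancing or receding plateaus.

This matters for your aperture. Imposing the clean receding angle can predict a retreat that never happens, and assuming an oil-lubricated window exaggerates its movement further.

Measure radius and angle separately at both ends over several cycles. The window's radius should be nearly constant, so use its smallest measured value R, giving a diameter of 2R and an area of πR². Leave an alignment margin. Also check the waist and the infused footprint, since either could shrink enough to clip the beam.

Evidence for the ridge is indirect and covers one material combination at slow speeds. Check yours with dyed oil in a separate run, and cycle a sessile drop's volume on the window before and after oil arrives. A wider angle range indicates pinning.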